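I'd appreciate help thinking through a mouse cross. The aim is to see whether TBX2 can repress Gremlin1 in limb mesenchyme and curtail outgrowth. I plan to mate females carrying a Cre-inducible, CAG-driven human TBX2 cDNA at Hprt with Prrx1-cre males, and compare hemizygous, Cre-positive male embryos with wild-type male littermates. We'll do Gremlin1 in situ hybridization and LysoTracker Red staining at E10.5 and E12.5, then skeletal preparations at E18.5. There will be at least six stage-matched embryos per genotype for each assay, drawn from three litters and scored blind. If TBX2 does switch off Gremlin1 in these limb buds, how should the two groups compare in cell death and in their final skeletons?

Let's draw the loop first. Gremlin1 restrains BMP, which lets the apical ridge keep making FGFs, which sustain Shh and mesenchymal survival. If we remove Gremlin1, BMP activity rises, the ridge falters and cells die. Our males carry the transgene on their only X, so X-inactivation won't leave unaffected patches to rescue them.

Now, what does LysoTracker see? It accumulates in acidic compartments, particularly in phagocytes digesting dead cells. Could normal death give or hide our signal? With no TBX2 effect, we would still see staining in the ridge and small mesenchymal patches, with marginal and early interdigital staining around E12.5. But that pattern would match in both groups, and a broad extra mesenchymal domain should stand out against it. By E12.5, much of the affected tissue may already have been cleared, so weak staining in a small bud wouldn't contradict earlier death.

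Could TBX2 give the same picture without acting through Gremlin1? It has other targets, so we can't assign every defect to this one. If Gremlin1 were untouched, though, our in situ would show a retained domain. Early loss in a still reasonably sized bud would support repression, whereas loss only at E12.5 could reflect missing tissue. This limits our claim of direct action, but doesn't alter the prediction.

So if TBX2 switches off Gremlin1, we expect more mesenchymal LysoTracker staining than in wild-type males, probably clearest around the earlier stage, and smaller, narrower buds by E12.5. At E18.5, we expect shortened limbs with missing or fused digits and reduced, fused or absent forearm bones, while controls have normal five-digit limbs. Forelimbs should be hit harder than hindlimbs, because Prrx1-cre acts earlier and more completely there.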